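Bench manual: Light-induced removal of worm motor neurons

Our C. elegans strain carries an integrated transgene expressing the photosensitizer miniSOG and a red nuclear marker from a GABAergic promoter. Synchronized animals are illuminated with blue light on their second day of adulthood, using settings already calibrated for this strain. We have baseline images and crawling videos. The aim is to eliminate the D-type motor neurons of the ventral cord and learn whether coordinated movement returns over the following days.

Keep the normal schedule for this assay. Ablation needs to be postponed when development is still adding cells to the target population, because cells that activate the promoter after treatment can escape and make the animal seem to recover. That would be a concern in newly hatched larvae, which have yet to produce their VD neurons. These worms are adults. Their somatic divisions are finished and all their D-type neurons have differentiated, so there is no fall in proliferation to wait for.

1. Pick healthy animals and check the red nuclei along the cord. This confirms that the transgene is expressed in the cells you intend to remove.

2. Set aside unilluminated transgenic siblings, and prepare nontransgenic worms of the same age for illumination. These groups separate the effects of the transgene and the light from those of neuron loss.

3. Illuminate with the calibrated settings, keeping the plate temperature steady. Heating can impair movement independently of ablation.

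4. Return the worms to seeded plates and keep them in the dark for the usual clearance period. Cells take time to die, so an immediate count would overstate survival.

5. Count intact marked nuclei in a sample, and divide by the mean count in unilluminated siblings. Inspect doubtful cells with differential interference contrast, because debris can look like a survivor and a faded cell can look absent. If neurons remain, check lamp output and the evenness of illumination.

6. Transfer the adults to fresh plates daily. This prevents their untreated offspring from being scored by mistake.

7. Record crawling and touch-evoked reversals each day, with the scorer unaware of treatment. Compare with controls from the same day, since movement changes with age.

8. Image the scored animals at the end. Improvement in worms with confirmed neuron loss can be reported as functional recovery without those neurons.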